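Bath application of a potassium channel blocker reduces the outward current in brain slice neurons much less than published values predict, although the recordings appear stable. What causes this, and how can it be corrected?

The most likely cause is that less blocker reaches the cell than you put in the reservoir. Published potencies often come from isolated cells or expression systems, whereas slices slow diffusion, and peptides and hydrophobic drugs stick to tubing and tissue. Perfuse at 2 to 3 ml/min, choose healthy cells near the surface, and follow a test pulse until the effect plateaus, which can take 15 to 20 minutes. Use fresh stock, with 0.1 mg/ml BSA for peptides. Around ten times the IC50 is a reasonable starting concentration if selectivity allows.

Next, the target may carry only a small part of the total outward current, so even complete block looks modest. Native channels can also be less sensitive because of their subunit composition. Choose voltages and prepulses that favor your channel, add 0.5 to 1 µM TTX, subtract leak, and examine the drug-sensitive difference current. Check that the published cell type, age and protocol match yours, especially if block depends on channel opening.

Third, a stable recording can still be poorly clamped. With 15 MΩ of uncompensated series resistance, 2 nA produces a 30 mV error. As the drug reduces the current, that error shrinks and the cell depolarizes further, recruiting more current and masking the block. Aim for less than 10 to 15 MΩ, compensate by 70 to 80%, and use smaller steps.

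To separate these, first multiply peak current by uncompensated resistance in your existing recordings. Errors above about 5 to 10 mV need fixing. Then look at the time course and try a threefold higher concentration. Block that is still developing or grows substantially suggests inadequate exposure, while an unchanged plateau suggests a small sensitive component.

If it remains unclear, apply the blocker directly to outside-out or nucleated patches, which largely removes both diffusion and clamp problems, though it samples only somatic channels. If that fails too, test the stock on cells known to express the target.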